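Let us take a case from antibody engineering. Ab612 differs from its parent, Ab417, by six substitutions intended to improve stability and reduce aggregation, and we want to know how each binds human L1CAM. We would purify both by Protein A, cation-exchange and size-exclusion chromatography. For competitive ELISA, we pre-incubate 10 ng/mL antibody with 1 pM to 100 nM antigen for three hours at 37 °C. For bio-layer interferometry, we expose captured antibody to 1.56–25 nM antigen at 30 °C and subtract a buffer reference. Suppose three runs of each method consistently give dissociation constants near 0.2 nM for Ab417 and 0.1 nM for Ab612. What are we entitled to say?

Because the substitutions were meant to improve stability, the first question is whether Ab417 merely looks weaker because more of it is aggregated or damaged. Both antibodies have passed through size-exclusion chromatography, and a few hours at 30–37 °C is mild treatment for an IgG. More decisively, interferometry with captured antibody derives affinity from rate constants and the antigen concentration. Inactive antibody lowers the signal amplitude without materially changing those rates. In the competition assay, losing active antibody would reduce antigen depletion and, if anything, make binding look tighter. A twofold artefact would require a large population with altered but still measurable binding, which is unlikely after this purification.

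The second question is whether the assays can resolve such tight binding. At 10 ng/mL, IgG is about 67 pM, or 130 pM in binding sites, which is comparable to the dissociation constants. Uncorrected depletion and bivalent binding could therefore shift the absolute ELISA values. Both antibodies share the same format and concentration, however, and depletion would compress a real difference instead of creating one. In interferometry, slow dissociation makes the fit sensitive to baseline drift, but reference subtraction reduces that error. Residual drift is unlikely to reproduce, in all three runs, the same ratio as an independent solution assay. Any error in the antigen concentration would scale both constants together.

The data support saying that both antibodies bind human L1CAM with subnanomolar affinity, and that Ab612 binds roughly twice as tightly, at about 0.1 nM against 0.2 nM under these conditions. The six substitutions have preserved binding and modestly improved it, by approximately 0.4 kcal/mol. The ranking is firmer than the exact values, and these measurements do not identify the responsible substitution or establish better stability or efficacy.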